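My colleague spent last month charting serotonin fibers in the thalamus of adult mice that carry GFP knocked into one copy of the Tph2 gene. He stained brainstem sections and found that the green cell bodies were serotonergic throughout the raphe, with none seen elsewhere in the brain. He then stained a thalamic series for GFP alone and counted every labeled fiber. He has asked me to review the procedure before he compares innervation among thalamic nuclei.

His procedure is sound. The question for a reviewer is whether anything other than a serotonin neuron could have supplied the green axons.

That becomes a real concern when a Cre-dependent reporter virus is injected into the raphe. The vector enters many kinds of cells and can express in some without Cre. A few such neurons may send out long axons even though most labeled cell bodies look right. In that design, each terminal field must be co-stained for serotonin and its transporter, and accepted only when the GFP fibers themselves carry a marker.

These mice, however, make GFP directly from the Tph2 locus, which encodes the enzyme that begins neuronal serotonin synthesis. There is no injected vector and no recombination switch to leak. His brainstem staining also shows the expected expression pattern. He can treat GFP fibers as serotonergic and finish in the ordinary way.

1. Take evenly spaced sections through the thalamus from a random starting point, so that all levels are fairly sampled.
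2. Stain them together for GFP, including a wild-type section to establish background.
3. Outline the nuclei using a counterstain and an atlas, so that fiber density does not influence the borders.
4. Image sampled fields with the same settings and stack depth throughout.
5. Trace all GFP fibers, noting which are tortuous and beaded, as in terminal fields, and which are smooth fibers of passage.
6. Divide traced length by sampled volume for each nucleus in each mouse.
7. Compare nuclei with the mouse as the unit of replication.

He should describe the result as total serotonergic innervation, since the reporter labels all the raphe groups and cannot show which one supplied a fiber. His existing counts can stand without co-staining each thalamic field.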